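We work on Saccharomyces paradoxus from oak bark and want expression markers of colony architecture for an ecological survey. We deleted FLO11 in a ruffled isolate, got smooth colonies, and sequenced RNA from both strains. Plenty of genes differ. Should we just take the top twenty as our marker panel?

**Best answer:** A knockout colony's RNA reflects both its altered shape and the missing protein's other effects. In S. cerevisiae, shape can contribute little, while FLO11 deletion disturbs many genes, including upstream regulators. Your panel might mostly report Flo11 loss.

Delete a structural gene such as CIS3, and check for equally smooth colonies with FLO11 expression largely intact, because this may not transfer between species. Sequence all strains together and compare each mutant with the parent. Keep only markers that shift similarly in both mutants, and be prepared to find few.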